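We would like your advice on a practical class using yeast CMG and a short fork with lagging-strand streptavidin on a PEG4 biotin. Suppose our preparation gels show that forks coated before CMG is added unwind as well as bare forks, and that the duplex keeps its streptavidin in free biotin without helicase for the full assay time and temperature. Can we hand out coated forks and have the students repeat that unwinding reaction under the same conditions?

Yes, you can. A roadblock bound before CMG can depress unwinding at the loading stage on short forks with standard biotin-dT, and streptavidin lost from the duplex can imitate bypass. Your gels would exclude both problems for this substrate, because the protein stays attached and the yield is unchanged even when it is bound first. Changing the order of addition would give the students extra work with no inhibition to remove.

Coat the forks in advance, have the class add CMG and then ATP, and compare the product with bare forks as usual.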